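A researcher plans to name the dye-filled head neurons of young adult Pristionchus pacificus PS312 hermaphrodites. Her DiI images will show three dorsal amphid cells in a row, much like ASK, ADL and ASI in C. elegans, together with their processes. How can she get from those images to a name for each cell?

The posterior cell's axon bypasses the commissure and branches both dorsally and ventrally, as ADL's does. A stain reveals only cells that fill, so order alone cannot carry names between species. Axon route is independent of that order and therefore supplies the anchor.

DiO marks this cell, AM2, so stain a separate batch and compare positions. A mismatch calls for verifying the stain on C. elegans and tracing axons. If the dorsal DiO cell matches the posterior DiI cell, name it AM2 (ADL) and count forward to AM4 and AM9, provisionally ASK and ADF.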